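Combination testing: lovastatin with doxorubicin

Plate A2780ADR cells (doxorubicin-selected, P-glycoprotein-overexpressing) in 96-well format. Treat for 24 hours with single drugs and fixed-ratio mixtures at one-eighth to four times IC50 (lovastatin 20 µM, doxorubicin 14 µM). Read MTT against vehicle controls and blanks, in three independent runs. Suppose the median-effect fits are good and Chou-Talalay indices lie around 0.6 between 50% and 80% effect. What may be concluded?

Indices around 0.6 indicate synergy: the mixture achieves 50% to 80% effect with roughly 60% of the dose that additivity predicts. A drug-selected line carries many changes besides P-glycoprotein overexpression, so the interaction might not recur in other cells with that transporter. This would undermine a claim about such cells generally, or about P-glycoprotein as the mechanism, but the experiment makes neither claim. The single drugs and mixtures were compared in the same cells, with good fits and three independent runs. The reading therefore holds: lovastatin and doxorubicin act synergistically to reduce MTT-measured viability in A2780ADR cells at 24 hours, at this ratio and over this effect range.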